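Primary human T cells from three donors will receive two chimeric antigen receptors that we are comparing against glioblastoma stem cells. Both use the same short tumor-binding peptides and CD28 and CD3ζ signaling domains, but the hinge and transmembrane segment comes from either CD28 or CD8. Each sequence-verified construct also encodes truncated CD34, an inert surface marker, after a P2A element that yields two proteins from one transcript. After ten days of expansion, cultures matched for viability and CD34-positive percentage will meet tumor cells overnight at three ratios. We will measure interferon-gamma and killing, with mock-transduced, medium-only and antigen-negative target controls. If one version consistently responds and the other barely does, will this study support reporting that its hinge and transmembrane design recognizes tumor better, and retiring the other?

Differences in donor, cell health or transduction could each make one culture respond poorly. Here, both constructs are compared across three donors with viability and CD34-positive percentage matched, so these are unlikely to explain a large, consistent gap. Nonspecific killing is also covered, because mock-transduced cells reveal donor reactivity against the tumor, while medium-only and antigen-negative controls reveal activation without the target.

What CD34 matching establishes is narrower than the proposed claim, however. The marker shows that the transcript is made and translated. After separation at P2A, the two proteins fold, travel to the membrane and turn over independently. CD34 can therefore reach the surface normally while the receptor is retained inside the cell or degraded. Sequence verification cannot exclude this, and hinge and transmembrane segments, the very parts being varied, influence folding, export and stability.

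Two explanations would then give identical results. One receptor might be displayed normally but engage tumor poorly, perhaps through unsuitable reach or flexibility. Alternatively, it might be capable of good recognition but scarcely present on the surface. Both would lower interferon-gamma and killing with clean controls. Testing three cell ratios would not separate them, since adding T cells does not increase the receptors on each. Exhaustion from spontaneous signaling during expansion is another possibility, though similar viability and quiet medium-only wells would make it a less compelling explanation for near-total failure.

As it stands, the study would show that one construct performs better, but it would not support claiming better recognition or retiring the other design on that basis. That limitation is clear, while an actual display failure is only a plausible risk. Before deciding, measure surface receptor directly on CD34-positive cells, using a reagent against the shared peptides or an identical extracellular tag. Comparable display would support a functional advantage for the winning design, whereas poor display would call for repairing expression before judging the weaker one.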